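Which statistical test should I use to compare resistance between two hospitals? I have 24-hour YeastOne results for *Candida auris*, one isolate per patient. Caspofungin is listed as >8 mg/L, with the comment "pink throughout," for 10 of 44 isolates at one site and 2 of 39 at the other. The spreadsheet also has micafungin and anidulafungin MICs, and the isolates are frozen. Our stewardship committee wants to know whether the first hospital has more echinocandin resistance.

Fisher's exact test will do, but first establish that those twelve isolates are resistant. Caspofungin can suppress wild-type *C. auris* without stopping the metabolism that turns the indicator pink. A hospital with a circulating strain that behaves this way could appear to have a resistance problem.

1. Regrow the twelve and repeat the plates. At 24 hours, view any fully pink caspofungin row with a magnifying mirror. Ignore color and assign the MIC at the first well where growth falls by about half relative to the drug-free control. Keep >8 mg/L only where it never does, and record which endpoint you used.
2. Screen all 83 isolates using their color-read micafungin and anidulafungin MICs. Send any with either value above 0.25 mg/L for *FKS1* sequencing or confirmatory testing.
3. Compare the hospitals using confirmed results, never caspofungin alone, and list unresolved isolates separately.

Tell the committee that the growth endpoint is off-label and the threshold is a thinly supported screening value. Check both locally against sequenced isolates and reference microdilution before the figures guide prescribing.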